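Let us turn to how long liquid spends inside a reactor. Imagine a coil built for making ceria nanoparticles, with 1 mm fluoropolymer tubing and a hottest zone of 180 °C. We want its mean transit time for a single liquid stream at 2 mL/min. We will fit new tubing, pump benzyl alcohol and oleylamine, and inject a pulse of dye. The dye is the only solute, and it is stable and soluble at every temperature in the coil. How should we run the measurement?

The usual approach is to pump one liquid stream, and its flaw appears when that stream makes solids. Cerium acetate in these solvents forms ceria and clogs the tube unless water is fed alongside it and allowed to boil.

But look at today's bottle. It holds only solvents and a dye that stays dissolved, so nothing can deposit. We therefore proceed normally. Inject the pulse, record the outlet absorbance at equal intervals, and subtract the baseline. Multiply each time by its absorbance, add the products, and divide by the summed absorbances. Report that as the mean transit time.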